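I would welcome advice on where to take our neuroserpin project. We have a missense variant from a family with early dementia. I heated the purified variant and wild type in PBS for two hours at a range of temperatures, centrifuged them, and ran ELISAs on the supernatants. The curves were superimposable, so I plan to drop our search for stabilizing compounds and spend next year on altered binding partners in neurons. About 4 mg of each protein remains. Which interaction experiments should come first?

Before redirecting the project, spend some of that protein on a crowded version of your assay. Your decision assumes normal stability in neurons, but you have only shown it in PBS. The dense macromolecules inside cells promote self-association, and a variant that passes in buffer can be clearly less stable among them.

Adjust each protein to 1 mg/ml. Mix one volume with three volumes of either PBS or 40% (w/v) Ficoll 70 in PBS, using a positive-displacement pipette. Heat all four combinations together for two hours, in triplicate, at 2°C intervals around each transition. Chill, then dilute everything to the same low Ficoll concentration, since Ficoll slows pelleting. Spin at 10,000 × g for 20 minutes and run the ELISA with matched standards.

Normalize to the corresponding 4°C controls and fit the midpoints. Report the variant-minus-wild-type gap in each medium, and the difference between those gaps, with confidence intervals.

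If the variant falls behind in Ficoll, keep the stabilizer work alive. Support for this approach is still slim, so confirm with a Ficoll titration, dextran and sucrose. If the proteins match in both media, binding partners become a better bet, although folding inside neurons remains untested.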